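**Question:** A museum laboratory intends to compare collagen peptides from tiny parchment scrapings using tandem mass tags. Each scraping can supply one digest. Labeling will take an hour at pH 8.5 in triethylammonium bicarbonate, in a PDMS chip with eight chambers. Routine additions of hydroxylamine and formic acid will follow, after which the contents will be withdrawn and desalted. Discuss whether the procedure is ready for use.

**Model answer:** The plan treats the container as interchangeable. However, a procedure is routine only in the vessels where it was established, since another material may be attacked by the mixture or trap its products.

Here, tube chemistry will finish within PDMS channels. A blockage would strand an irreplaceable digest, and its low signal could be mistaken for poorly preserved collagen.

The procedure therefore needs one change. Following hydroxylamine with formic acid inside PDMS can yield bubbles and darkening, which suggest polymer damage, although the mechanism is unconfirmed. Replacing hydroxylamine with Tris avoids both, even with bicarbonate and 5% acid. The laboratory should add one volume of 200 mM Tris, pH 8, to three of reaction, shake for an hour, and add four volumes of 10% formic acid. A chip containing only reagents should come through clear before any parchment is used.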